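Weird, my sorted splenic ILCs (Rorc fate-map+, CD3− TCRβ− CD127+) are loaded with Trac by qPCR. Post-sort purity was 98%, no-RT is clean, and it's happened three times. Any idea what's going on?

My best bet is T cells that have downregulated CD3 and TCR together. Rorc fate mapping labels essentially all αβ T cells, many are CD127+, and they vastly outnumber splenic ILCs, so slight leakage can make up most of your gate every time. Your 98% only shows that the cells fall back inside the same gates. Ordinary contamination at 2% would give roughly a fiftieth of the T cell signal, so it matters what you're comparing against.

CD5 stays high on these cells, so stain for it in its own channel and plot it within your sort gate. Set the boundary with a fluorescence-minus-one control and the sample's own T cells, then sort both fractions. Trac should largely follow the CD5+ cells.

The alternative is germline transcription. ILCs can transcribe unrearranged TCR loci, and a constant-region assay can't distinguish those RNAs from real TCR message. That would also be reproducible and leave your no-RT control clean.

Meanwhile, run your existing cDNA for Trac, Cd3d and Cd5 alongside equal numbers of sorted T cells, ideally with a 2% T cell spike into B cells. High Trac with the other two at or below the spike supports germline transcription, whereas all three rising together suggests T cells. ILCs can express some CD3 transcripts, so settle an ambiguous result by testing for rearranged TCRβ in genomic DNA, or by checking whether Trac persists in Rag-deficient ILCs.

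If it is T cells, treat your three earlier sorts as mixtures. Add CD5 and TCRγδ to the exclusion, put CD3 and TCRβ in a bright channel of their own, and tighten the doublet gate. Keep CD4 out of the dump, or you'll lose LTi-like cells. If the gate is CD5-negative and the checks support germline transcription, your sort is fine and you can drop Trac as a purity marker.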